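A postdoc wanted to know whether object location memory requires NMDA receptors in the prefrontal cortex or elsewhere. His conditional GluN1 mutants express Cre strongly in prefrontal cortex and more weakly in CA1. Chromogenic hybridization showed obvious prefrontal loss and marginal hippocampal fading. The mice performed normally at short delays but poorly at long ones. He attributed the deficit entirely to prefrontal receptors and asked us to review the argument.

Most people would start by ruling out the hippocampus because it stains well and supports the easier task. Neither observation excludes it. Cre acts in individual cells, the color reaction is nonlinear, and expressing neurons probably obscure deleted neighbors. Roughly half the cells could lack NMDA currents while the others sustain some behavior. Evidence for that size is thin, so he must measure it in his own line.

He should sample CA1 and both superficial and deep prefrontal layers in several mutants and floxed controls at the testing age. Spontaneous currents are recorded near −77 mV in magnesium-free solution containing 15 µM glycine and GABA blockers. Positive cells retain slow events in 20 µM NBQX and lose them in 50 µM D-AP5. Negative cells show only fast events, which NBQX eliminates. Essentially every control cell should be positive.

If an appreciable fraction of CA1 cells is negative, the deficit could arise from either region or both. A fraction near zero, with a narrow confidence interval, would strengthen his prefrontal interpretation.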